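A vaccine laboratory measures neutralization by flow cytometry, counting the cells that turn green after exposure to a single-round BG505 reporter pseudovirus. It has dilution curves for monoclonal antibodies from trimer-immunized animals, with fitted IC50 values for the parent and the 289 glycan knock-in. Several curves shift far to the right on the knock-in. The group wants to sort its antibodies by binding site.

A green cell records an entry event that the antibody failed to stop. Weaker binding raises the IC50, so retained activity is R = 100 × parent IC50 / mutant IC50, with R below 50% indicating loss.

R carries no information about why binding weakened. The 289 knock-in, P291S, adds a bulky glycan and removes a proline, and it blocks both 241/289 hole antibodies and adjacent C3/V4 antibodies. Two causes therefore produce one reading, however many cells are counted.

Separating them requires mutants for which their predictions differ. Measure R on individual 241, 289 and 465 knock-ins, on 357–360 and 396 variants, and on glycan 339, 363 and 392 deletions.

A hole antibody should fail on 241 and tolerate most C3/V4 changes. Because fusion-peptide antibodies can also fail there, verify its footprint by negative-stain microscopy. Both C3/V4 and C3/465 antibodies suffer at 357–360 or 396, so another distinction is needed. Guinea pig-type C3/V4 predicts reliance on glycans 339/392 with 241 tolerated. C3/465 predicts failure on 465 with 241 and 289 tolerated. Whether 465 separates these classes is unproven, so check it with reference C3/V4 antibodies.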